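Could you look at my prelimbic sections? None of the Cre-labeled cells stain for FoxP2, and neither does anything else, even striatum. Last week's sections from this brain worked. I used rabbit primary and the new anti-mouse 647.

From your description, the problem is the secondary: anti-mouse 647 won't detect a rabbit primary. That explains why even striatum, which should be strongly FoxP2-positive, is blank. You need anti-rabbit 647.

You can probably rescue these sections, since the primary should still be bound. If they're mounted, soak the coverslips off in PBS. Wash three times for ten minutes, reblock for 30 minutes, and incubate in anti-rabbit 647 at about 1:500 for two hours at room temperature, then wash and remount. Check the host of the anti-mouse first. Goat or donkey is fine, but if it was raised in rabbit, use spare sections. If you also used a mouse primary, it now occupies 647, so put FoxP2 in a free channel.

Try one section containing striatum first, ideally with last week's secondary. You should see nuclear staining there and in cortical layer 6. If it's weak, repeat the primary overnight at 4 °C and reapply the secondary, or start with fresh sections. If it's completely blank, check the far-red imaging settings with a known positive slide. Hold off on scoring your Cre-labeled cells until those internal controls stain.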